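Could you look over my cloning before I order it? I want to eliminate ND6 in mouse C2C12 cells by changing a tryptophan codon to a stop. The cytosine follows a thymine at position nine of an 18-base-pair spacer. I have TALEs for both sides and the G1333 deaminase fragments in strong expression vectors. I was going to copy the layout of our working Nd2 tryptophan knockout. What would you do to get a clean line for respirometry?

Reverse your Nd2 layout with respect to the strands. ND6 is the only mouse mitochondrial protein whose coding sequence is on the heavy strand. Tryptophan stops edit the noncoding strand, so your cytosine is on the light strand, whereas the Nd2 cytosine is on the heavy strand.

Put G1333-C on your heavy-strand TALE and G1333-N on your light-strand TALE. The C-terminal half should be on the TALE recognizing the strand opposite the cytosine. Copying a heavy-strand editor would probably favour the wrong strand and leave you blaming the site.

Evidence for light-strand targets is thin, so transfect both arrangements and sequence sorted cells a week later. Keep the winner, then screen four TALE pairings across the whole mitochondrial genome, marking down any with off-target sites above 5%.

Your strong vectors may raise average non-target C-to-T changes to several times the untreated level. If so, insert a hammerhead ribozyme between the stop codon and polyadenylation signal, join the monomers with T2A, or do both to get near background. Check that ND6 editing remains adequate. Cloning both halves together may require bacterially expressed DddIA.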